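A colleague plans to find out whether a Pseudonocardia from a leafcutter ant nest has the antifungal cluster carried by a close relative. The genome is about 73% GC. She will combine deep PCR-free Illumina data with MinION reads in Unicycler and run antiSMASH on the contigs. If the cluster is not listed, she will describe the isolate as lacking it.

The sequencing is suitable, but the last inference is unsafe. Unicycler builds a short-read graph and uses long reads mainly to find paths through it. In Pseudonocardia sequenced with older nanopore chemistry, such hybrids can lose whole clusters and more than a tenth of the genome, even with libraries as good as hers. Not every lab gets this outcome, so she needs to test her own isolate.

The essential addition is a Canu assembly of the MinION reads alone. She should aim for about 70× coverage, dropping reads shorter than 500 bases or below mean quality 9, and polish with Pilon if the chemistry is older. She should then annotate both assemblies and align them as nucleotides, because base errors can conceal protein matches.

If the hybrid omits regions that long reads cover continuously, she should adopt the Canu assembly, adding any read-supported sequence found only in the hybrid. Otherwise, the hybrid stands.

Finally, she should map raw long reads to the relative. She can write "absent" when neither assembly contains the cluster and the reads cover its flanks but nothing specific to it.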